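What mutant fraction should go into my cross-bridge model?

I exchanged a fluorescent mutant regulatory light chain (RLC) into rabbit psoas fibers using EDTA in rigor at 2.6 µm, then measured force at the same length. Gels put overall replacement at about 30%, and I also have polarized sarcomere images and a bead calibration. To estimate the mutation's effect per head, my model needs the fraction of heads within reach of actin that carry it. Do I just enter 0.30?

That is probably too high. Gels average over all heads, but rigor exchange tends to favor those outside overlap. With 1.1 µm thin filaments, these lie within 1.3 − 1.1 = 0.2 µm of the M-line, in the proximal P-zone. Easier entry there seems to outweigh any RLC loosening in strained cross-bridges. Using 0.30 would then understate the effect per mutant head.

Get the local fraction from your images:

1. Build a profile with an empty bare zone, density ρ_out for exposed heads and density ρ_in for overlapped heads. Allow nonspecific binding, initially 10%.
2. Convolve it with the point spread function from your beads and fit total intensity.
3. Calculate f_in = 0.30 × ρ_in / [w·ρ_out + (1 − w)·ρ_in], where w is the fraction of heads outside overlap. For heads spanning 0.08–0.8 µm, w is about one sixth.

Published experience is mixed, so also fit equal densities, and keep 0.30 if that describes your images just as well. If your model needs head conformation too, take it from the intensity-normalized order parameter P2, since brightness mainly counts labels.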